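Dear student,

Seeing no rise in scattered light, you might decide that an actin-like protein from a salt-loving microbe cannot polymerise. Spin the sample, though, and polymer comes down. Its filaments probably scatter detectably only once they are bundled.

You might equally take a healthy-looking cell layer to be free of a mild vaccine vector, when some cell lines barely change on infection and so yield low counts. Each method demands more than the event it supposedly reports.

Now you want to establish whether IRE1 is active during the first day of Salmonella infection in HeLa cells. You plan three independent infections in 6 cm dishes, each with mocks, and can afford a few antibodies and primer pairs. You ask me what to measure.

Ask what else each candidate signal requires, since any unmet requirement will read as inactivity. The popular choice, XBP1 splicing, needs rejoining by RTCB, much as those methods need bundles or visible injury. Infected cells can lose RTCB, which may be why IRE1 can signal to JNK with no added splicing. Not all laboratories agree, so see for yourself.

Those two assays can be rescued by changing conditions or cells, but your conditions are the subject of study. Because flat splicing cannot show that IRE1 is idle, add a second measurement. Blot phospho-Ser724 and total IRE1 at 1, 4, 8 and 24 hours, using phosphatase inhibitors and matched mocks. Follow RTCB and JNK phosphorylation too, with IRE1 knockdown controls, and give signalling and splicing separate verdicts.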